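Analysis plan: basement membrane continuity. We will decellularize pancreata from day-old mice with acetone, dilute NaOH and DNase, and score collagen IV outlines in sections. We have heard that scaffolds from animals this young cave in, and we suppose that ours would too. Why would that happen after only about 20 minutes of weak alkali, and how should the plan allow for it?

This processing does flatten newborn mouse pancreas and interrupt its basement membranes, although the matrix proteins remain. The cause is unsettled. The matrix may be too immature to hold up, or these particular treatments may damage it, so our report will not assign the collapse to either.

Prevention does not depend on the answer. Brief carbodiimide crosslinking keeps the structure without blocking cell removal. We will therefore score continuity in glands agitated for 5 minutes at room temperature in 5 mM EDC in 0.1 M MES, pH 4.7, and rinsed in water before the acetone.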